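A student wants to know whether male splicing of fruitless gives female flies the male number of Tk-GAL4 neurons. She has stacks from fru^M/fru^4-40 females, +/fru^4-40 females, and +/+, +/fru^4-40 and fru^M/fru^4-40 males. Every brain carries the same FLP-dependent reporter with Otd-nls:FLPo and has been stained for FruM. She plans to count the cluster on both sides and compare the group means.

The analysis follows from what produces a count. A neuron must first be specified and then be detected, so the expected count is roughly N × p, where N is the number present and p is the chance of seeing each one. A shared reporter should make p similar between groups, which she can check by noting faint cells.

N depends on both fru alleles. In fru^M/+ females, specification is incomplete, and a low count understates what FruM can do. Labeling with fru^FLP also complicates matters, because that allele is hypomorphic. Her test females, however, carry fru^M over fru^4-40, and her recombinase lies outside the locus. Neither complication arises, so differences in counts can be read in the ordinary way.

She should proceed as planned. For each fly, she calculates (left count + right count)/2, then compares genotypes by ANOVA with Tukey's test and reports the differences with confidence intervals. If test females have about five or six cells per hemibrain, like the males, and control females lack them, FruM is sufficient to specify the male number.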